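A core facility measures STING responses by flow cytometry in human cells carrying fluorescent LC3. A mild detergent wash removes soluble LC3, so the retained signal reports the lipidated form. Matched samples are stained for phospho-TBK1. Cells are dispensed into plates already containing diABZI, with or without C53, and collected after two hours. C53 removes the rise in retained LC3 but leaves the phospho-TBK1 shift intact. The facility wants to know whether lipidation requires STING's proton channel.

Question 1: What besides channel block could explain these histograms?

Answer: The cells met both compounds at once, which can confine STING to puncta upstream of the Golgi. TBK1 is still activated, but STING never gets to the main sites of lipidation. Whole-cell fluorescence cannot distinguish this from selective channel inhibition.

Question 2: How should the plate be dosed instead?

Answer: Start with diABZI alone, and dispense C53 between Golgi arrival and the onset of lipidation. Locate that window by microscopy at 0, 30, 60, 90 and 120 minutes, choosing the time when GM130-overlapping STING divided by total STING peaks and LC3 remains diffuse. Leave C53 on until the two-hour collection. Keep single-compound and simultaneous-dose wells as controls.

Question 3: What must be verified before a lower LC3 signal counts as support for channel dependence?

Answer: Parallel samples given delayed C53 must show STING moving into and then out of the Golgi. Use confocal imaging, since departing vesicles cluster beside the stacks. Examine simultaneously dosed cells as well, because laboratories report inconsistent results and the arrest may not occur in every line.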